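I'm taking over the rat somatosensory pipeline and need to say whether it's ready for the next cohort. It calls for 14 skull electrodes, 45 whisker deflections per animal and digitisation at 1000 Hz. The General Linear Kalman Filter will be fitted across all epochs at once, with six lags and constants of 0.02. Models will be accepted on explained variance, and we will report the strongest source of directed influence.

What gives me pause is how much is being estimated, and how hastily. Any method that lets many parameters swing with each observation will explain some noise along with the signal. A score for agreement with the data can't be relied on to object.

Counting up, I have 14 × 14 × 6 coefficients, nearly 1,200. Fitting all epochs at once sounds stabilising, but in this filter it speeds adaptation and raises variance. False connections could lift an ordinary channel level with the real source, and our acceptance rule would let the result through.

Is 1000 Hz low enough to escape? No, joint fits with constants around 0.02 can lose the driver at that rate too, and I can't count on a change of order alone to restore it. I could go down to 500 Hz with three lags, but our aim is to identify the source, so I can afford the later peaks of single-trial fitting.

I'll keep the full rate and six lags, fit every epoch separately starting at 0.02, and average the squared partial directed coherence. I'll also replace the acceptance rule. Contralateral barrel cortex, our known early driver, must exceed the next channel in peak summed outflow, with a 95% bootstrap interval across rats that stays above zero.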